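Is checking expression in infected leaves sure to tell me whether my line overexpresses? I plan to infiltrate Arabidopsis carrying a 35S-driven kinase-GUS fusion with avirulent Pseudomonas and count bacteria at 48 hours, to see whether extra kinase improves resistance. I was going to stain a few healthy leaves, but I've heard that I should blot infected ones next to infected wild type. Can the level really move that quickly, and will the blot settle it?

Yes, it can move that quickly. Weaker staining 14 to 20 hours after avirulent Pseudomonas infiltration is known for a 35S-driven GUS fusion in Arabidopsis. Some other 35S transgenes hold their output or increase it by about a day. Nobody knows why labs get different outcomes, so you have to test your own construct.

And yes, a quantitative blot tells you whether you have extra kinase at the times sampled, provided the antibody recognises the kinase itself. Staining and anti-GUS antibodies miss the native protein, and infection might induce that enough for wild type to catch up.

Give both genotypes bacteria or a mock infiltration, using three or more plants per combination. Collect leaves at 14 to 20 hours and at 48 hours. Add the native and fusion signals in each lane, divide by total protein, and compare your infected line with infected wild type.

Describe the line as overexpressing during infection only if it is clearly ahead. If it isn't, and the bacterial counts match, record the resistance test as inconclusive.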